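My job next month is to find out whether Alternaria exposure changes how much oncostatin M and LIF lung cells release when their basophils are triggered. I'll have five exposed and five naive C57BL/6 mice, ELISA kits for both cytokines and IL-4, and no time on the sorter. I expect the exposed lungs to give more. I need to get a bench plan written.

The stimulus is my biggest decision. Ba13 would seem a natural pick, but at 1 µg/mL it leaves all three cytokines at control levels in naive lung digests, so my reference group could look falsely unresponsive. MAR-1, against FcεRIα, induces them at the same concentration and works after Alternaria too. It needs no priming or enrichment, so I can manage without the sorter.

This doesn't come out alike in every lab. While setting up, I'll share one spare digest between MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and a higher dose, and their isotypes, then run all three ELISAs on 3-hour medium. A response at either dose would make Ba13 an option. Silence from both antibodies would send me to basophil counts, viability and the kits.

On the day, I'll perfuse and mince the lungs, then give them 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I. At the half hour they go through an 18-gauge needle. After a 70 µm filter and red cell lysis, an aliquot goes to the cytometer so I can count basophils and other FcεRIα-positive cells, mast cells included.

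Each well of the 96-well plate gets a million cells in 200 µL of DMEM with serum. Exposure might shift the baseline, so every mouse gets untreated and isotype wells beside its stimulated ones. IL-4 above isotype will tell me activation worked.

I mustn't leave the plate until morning. At 24 hours I'd have more background and would miss the rise in LIF. Nor can I call basophils the source without depleting or purifying them.

I'm writing down MAR-1 at 1 µg/mL, with supernatants off for ELISA at 3 hours.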